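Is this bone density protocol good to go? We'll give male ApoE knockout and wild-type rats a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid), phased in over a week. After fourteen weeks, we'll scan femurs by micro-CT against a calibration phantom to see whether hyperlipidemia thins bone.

You're combining a sustained heavy intake with a defect in getting rid of it. In that arrangement the backlog can grow until it does acute harm, and a slow start doesn't restore the missing capacity.

Your knockouts can't clear lipoproteins properly, so you could lose them three months before the scan. Although wild-types cope for months, this diet can suddenly kill all the knockouts within two weeks. Pulmonary edema appears responsible, probably from lipid overload. It doesn't happen in every lab, so check before launching.

Either use chow, which already gives knockouts high cholesterol, or run a survival pilot of a milder diet in a few of them for at least four weeks. Check breathing twice a day, euthanizing if it becomes labored. Take lipids at baseline, around day five and weekly, and return to chow if they keep climbing steeply.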